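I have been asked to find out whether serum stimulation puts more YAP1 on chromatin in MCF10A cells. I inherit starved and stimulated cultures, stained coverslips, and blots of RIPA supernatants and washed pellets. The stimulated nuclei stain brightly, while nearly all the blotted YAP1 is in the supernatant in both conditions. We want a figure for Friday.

Those nuclei make me doubt the empty pellets. RIPA can strip YAP1 from chromatin while histones stay put, hiding a real difference. For localization alone I would use ordinary fractionation, checked against staining. Here I need to secure the complexes before lysis with DSP, a cell-permeable, reducible crosslinker.

I'll give each rinsed 10 cm dish 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature, then quench for 15 minutes with 180 µL of 1 M Tris pH 8.0. After rinsing, I'll lyse in detergent buffer containing 6 M guanidine and no reducing agent, which should remove most background protein. I'll pellet at 15,000 × g for 10 minutes at 4°C, wash five times with PBS, sonicate in LDS buffer with DTT, and heat at 70°C for 10 minutes.

Labs disagree about how much YAP1 washes out, for unknown reasons, so I'll include dishes without DSP, confirm actin depletion and compare with the coverslips. Before calling the pellet signal chromatin-bound, I'll also test whether micrococcal nuclease releases it.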